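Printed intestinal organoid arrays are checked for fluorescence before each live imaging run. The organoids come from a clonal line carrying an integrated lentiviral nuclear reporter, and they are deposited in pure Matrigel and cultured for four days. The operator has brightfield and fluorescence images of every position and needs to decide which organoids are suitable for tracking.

1. Confirm the line's identity, because it determines whether delivery matters. Lentivirus added over set Matrigel labels almost nothing, and labeling at that stage calls for a 1:1 mixture with packed 0.5 wt% alginate microgels. These cells inherit their reporter, so no vector needs to cross the gel.
2. Keep the usual Matrigel, since improving vector access would add nothing.
3. Compare fluorescence with an unlabeled control to exclude background.
4. Track healthy organoids with clear nuclei. For dim ones, check focus, viability and silencing, which can affect established lines.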